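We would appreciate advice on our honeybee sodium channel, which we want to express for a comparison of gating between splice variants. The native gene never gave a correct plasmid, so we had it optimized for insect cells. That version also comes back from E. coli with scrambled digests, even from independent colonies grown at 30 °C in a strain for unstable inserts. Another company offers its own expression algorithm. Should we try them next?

What stands out is that independent clones still rearrange after both optimization and gentler growth. Another expression algorithm might retain the same unidentified features. Commission a gene designed explicitly for minimum nucleotide identity to the native one, with every amino acid preserved. Use directly sequenced cDNA, select the most dissimilar synonymous codons, and settle ties by avoiding your failed design. Edit out fresh repeats and promoter-like motifs, and forbid automatic optimization. This is an extrapolation from frog channels, so establish that it worked by digesting and sequencing the entire plasmid after a second culture.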